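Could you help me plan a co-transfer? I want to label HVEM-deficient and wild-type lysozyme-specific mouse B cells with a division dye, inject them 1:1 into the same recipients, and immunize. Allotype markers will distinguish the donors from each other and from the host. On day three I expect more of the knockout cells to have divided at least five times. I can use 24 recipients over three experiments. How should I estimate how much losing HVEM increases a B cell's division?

A gap between two populations in one mouse can open because either of them moves. Wild-type B cells divide less beside HVEM-deficient competitors by day three, and that drop can make up most of the gap. Using them as a fixed baseline would count their loss as the knockout's gain, so give half your recipients a mix containing no knockout cells.

1. In each experiment, give four mice knockout plus wild-type reference cells, and four mice wild-type littermate plus reference cells. Use one reference preparation, and match the allotype arrangement, ratio, cell dose and immunization. The even split matters because the decisive comparisons are between animals.

2. For each donor population, measure the fraction of its own cells that divided at least five times. Shares of the combined donor pool cannot locate a change, since one rises whenever the other falls.

3. Plot all four populations, with a point per mouse. Call the means M for knockout, Rm for its reference partner, W for littermate and Rw for its reference partner.

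4. Calculate M − W, the knockout's change under competition, and Rm − Rw, its neighbors' change. The corrected gap, (M − Rm) − (W − Rw), is the first minus the second. Alone, it cannot tell you which side moved.

5. Put confidence intervals on all three, with mice as replicates and experiments as blocks.

Keep both arms if you later study selection in chimeras, where the wild-type neighbors can carry an affinity-improving mutation more often than usual.

Credit the knockout alone only if the interval for Rm − Rw excludes a meaningful share of the gap. Wide intervals support only a difference relative to competing wild-type cells. Book twelve recipients for each mix, and report the two changes separately.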